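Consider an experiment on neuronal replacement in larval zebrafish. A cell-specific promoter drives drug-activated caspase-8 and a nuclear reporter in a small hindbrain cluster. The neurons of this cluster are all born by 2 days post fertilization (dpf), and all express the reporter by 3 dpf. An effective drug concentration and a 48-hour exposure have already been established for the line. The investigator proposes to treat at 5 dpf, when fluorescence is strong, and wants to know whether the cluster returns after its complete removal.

The usual approach is to treat once the reporter is bright, and its weakness is that brightness does not show whether a tissue has finished its rapid growth. Zebrafish acinar tissue, for example, fluoresces strongly at 5 dpf but divides quickly until about 7 dpf. Ablation during that period leaves a remnant, probably of immature cells that express the transgene only after washout. The remnant expands and can obscure regeneration from progenitors, so complete acinar ablation calls for waiting until proliferation falls.

The hindbrain cluster does not meet that condition. Its last neurons are born three days before treatment, and all have expressed the transgene for at least two days. No immature cohort is waiting to switch it on. Postponing treatment or surveying proliferation across ages would add nothing, and the experiment should proceed as proposed.

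1. At 5 dpf, divide transgenic siblings between drug and vehicle. Use the established concentration for 48 hours, then wash thoroughly.
2. Image both groups at washout and every two days thereafter, for example through day 8. Supply EdU for the 48 hours before each collection to mark newly generated cells.
3. Count intact reporter-positive nuclei, excluding fragments and fluorescent clumps. Calculate the remaining fraction as the treated count divided by the count in controls of the same age.
4. Assess the extent of killing two to four days after washout, since dead cells take time to disappear. Confirm it with an independent marker of these neurons.
5. Follow the return of labeled nuclei, noting which contain EdU, and extend the series if recovery is slow.

If the cluster disappears and EdU-labeled neurons later occupy its place, the ordinary interpretation holds: new neurons have been produced after the injury. Identifying the cells that produced them is a separate question and requires lineage tracing.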